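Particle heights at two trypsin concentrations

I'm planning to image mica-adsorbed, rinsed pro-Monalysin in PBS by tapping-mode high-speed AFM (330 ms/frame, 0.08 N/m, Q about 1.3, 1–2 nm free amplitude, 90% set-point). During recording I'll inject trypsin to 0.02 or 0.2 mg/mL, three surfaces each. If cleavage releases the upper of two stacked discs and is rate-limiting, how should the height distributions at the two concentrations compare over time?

Let's draw two states: a tall double disc and a single disc of roughly half the height. Losing the upper disc moves a particle from one to the other, so we expect two peaks exchanging weight.

Now suppose we saw that and had the cause wrong. The likeliest hidden culprit would be the tip knocking discs off, since every particle we watch is also being tapped. We can estimate the energy lost per tap as ½kA²(1 − 0.9²)/Q. With our settings, that is roughly 6 to 23 pN·nm, or about 1.5 to 6 kT, dissipated between taps. That is gentle for an interface held by many subunits. To spoil the comparison, tip-driven loss would have to rival cleavage at the lower dose, and it would then show up during imaging before injection. The tip might hasten the departure of an already cleaved disc, but that changes little if cleavage is the slow step. A final look at an unscanned field would check both possibilities.

Could the enzyme concentration fail to set the rate? We have roughly 0.85 and 8.5 µM trypsin, in large excess over the rinsed surface protein, so depletion is negligible. Saturation of the cleavage sites or a mixing delay comparable to the fast reaction could compress the difference, but neither should reverse it.

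So both concentrations should start with mainly tall particles and move towards the same half-height peak, with individual particles dropping in abrupt steps. At any intermediate time, 0.2 mg/mL should show the larger short fraction. After mixing, its half-time should be roughly ten times shorter, so the distribution at one minute should resemble that at about ten minutes with 0.02 mg/mL. If several subunits must be cut before release, both curves will show a lag, which also shortens at the higher concentration.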